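Nine residues form the core of a peptide displayed to T cells by MHC class II. Yet cutting the stretch before that core from four residues to two can weaken stimulation, possibly because those outer residues stabilise binding. In general, preserving the part that interests you doesn't preserve everything it relies on.

Exercise.

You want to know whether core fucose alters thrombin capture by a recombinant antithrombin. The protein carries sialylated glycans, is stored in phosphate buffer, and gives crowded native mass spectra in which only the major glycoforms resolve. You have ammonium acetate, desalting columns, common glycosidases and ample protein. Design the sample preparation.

Solution. Crowded spectra invite you to cut away variable outer parts, but these may supply contacts, and their loss can shrink the effect under study. Here fucose corresponds to the peptide's core, and the outer sugars to its flank. In M1V alpha-1-antitrypsin, desialylation leaves core fucose attached but erases its advantage in elastase capture, probably because it acts through the tips. Antithrombin might give the same false negative, though desialylated antichymotrypsin keeps its glycan effects, so you must check.

Handle digestion as a treatment that may change function. Prepare untreated and completely desialylated aliquots, exchange both into ammonium acetate, and add the same substoichiometric thrombin dose. For resolved pairs 146 Da apart, divide the fucosylated form's complex-to-free ratio by its partner's. Over at least three independent experiments, compare this quotient between treatments. Rely on the simpler spectra only where the two agree.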